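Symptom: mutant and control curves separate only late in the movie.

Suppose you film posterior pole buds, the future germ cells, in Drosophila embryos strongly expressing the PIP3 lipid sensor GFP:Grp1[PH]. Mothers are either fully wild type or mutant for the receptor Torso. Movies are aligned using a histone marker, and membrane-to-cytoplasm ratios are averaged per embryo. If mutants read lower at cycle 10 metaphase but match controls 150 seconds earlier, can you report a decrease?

Yes, and nothing needs repairing. This sensor causes trouble when bright poles in earlier fly embryos are taken as proof of signaling, since at strong expression they persist without maternal Torso. You are measuring ratios in buds at cycle 10 metaphase, where Drosophila torso mutants do read lower than wild type. The overlap 150 seconds before is also normal, and your baseline is the right one. The comparison holds whatever produces the early glow. Plot the whole time course, and report reduced membrane recruitment of the sensor at metaphase.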